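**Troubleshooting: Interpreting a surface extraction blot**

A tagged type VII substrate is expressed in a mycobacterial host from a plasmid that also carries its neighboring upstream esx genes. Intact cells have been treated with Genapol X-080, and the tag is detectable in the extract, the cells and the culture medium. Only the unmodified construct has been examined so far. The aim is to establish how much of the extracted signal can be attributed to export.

The customary negative control is a secretion motif point mutant, and its weakness is that blocking release does not necessarily block extractability. The medium can go blank while the extract stays at roughly wild-type strength. Using that lane as a baseline would write off almost everything you set out to measure.

**Remedy**

1. Give priority to a plasmid lacking both esx genes. Their loss can remove the substrate from medium and extract alike while leaving it detectable in cells.
2. Design the deletion to spare the promoter and everything belonging to the substrate, including its ribosome-binding site, coding region, motif and tag.
3. Prepare and blot four samples per strain: whole cells, supernatant, detergent extract and extracted pellet. Separating lysates by solubility will not do, because solubility need not change with export.
4. Verify that the deletion makes enough protein for you to have seen it in the extract had it been exported. Lack of intracellular buildup is common and is no reason for rejection.
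5. Reprobe for a lysis marker and for endogenous surface proteins, such as PE_PGRS proteins in hosts that have them. The former should remain with the cells, and the latter should extract normally.
6. Treat the strain as export-negative once the substrate is seen in cells and is missing from both outside fractions.
7. Seek independent evidence of exposure, such as antibody staining of intact bacteria, which may disagree with extraction.

**If the band persists**

Possible causes include compensation by chromosomal esx copies, export that does not need the pair, and nonspecific extraction. A mutant of the secretion system concerned is the next test.

**Limits**

The supporting evidence is sparse and the mechanism unsettled, so validate each new protein as above. Mutating a second motif residue is not an established solution. Motif mutations do keep some substrates off the surface, and are sensible when no pair exists or extraction has already validated them.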